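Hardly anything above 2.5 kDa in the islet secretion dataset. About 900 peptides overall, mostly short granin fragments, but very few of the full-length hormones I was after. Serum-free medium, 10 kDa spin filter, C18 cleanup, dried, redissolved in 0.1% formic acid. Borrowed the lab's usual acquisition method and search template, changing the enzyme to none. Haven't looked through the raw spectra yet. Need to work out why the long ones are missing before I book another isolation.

My first suspect is the search template, since a 25-residue limit would cut off about here. I'll check these in order before booking:

- I'll search again allowing 60 residues, 7 kDa, higher charges and amidation. Disulfide-linked insulin will still be missed, so I'll reduce and alkylate leftovers to identify its chains.
- I'll look in the raw data for glucagon (4+, near m/z 871.7) and insulin (5+, around 1161 to 1163). If they're present but never fragmented, I'll allow charges 2 to 8 and scan to m/z 1,600.
- If they're absent, I'll spike standards into medium before and after filtration. Filter losses mean going straight to C18. Later losses mean eluting with 60% acetonitrile, avoiding complete drying and redissolving in low-binding tubes with 10% acetonitrile and acid.

An insulin ELISA on spare medium would confirm secretion.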